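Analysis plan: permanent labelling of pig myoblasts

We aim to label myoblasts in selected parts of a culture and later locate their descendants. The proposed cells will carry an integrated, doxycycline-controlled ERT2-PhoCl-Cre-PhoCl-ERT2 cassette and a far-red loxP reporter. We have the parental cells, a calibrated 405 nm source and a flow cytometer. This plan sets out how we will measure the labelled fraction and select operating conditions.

**Construct.** We will replace the proposed cassette with Cre-PhoCl-ERT2-linker-ERT2. This is the most consequential decision, because Cre enclosed on both sides can photoconvert in stable cells without producing recombinants. Cre will be full length with its N-terminus unoccupied, and about seven glycine and serine residues will join the ERT2 domains. One cleavage will remove both anchors, while the second ERT2 will reduce the heavy leak expected with only one. We will deliver the cassette by transposon, or verify both repeats if lentivirus is used.

**Cell selection.** Induced cells will be sorted into dim and bright green populations. The reporter will be introduced afterwards so that this induction cannot switch it.

**Treatment.** Each population will receive 2, 5 or 10 nM doxycycline for 24 hours. Expression will be kept low and brief because extra protein also raises dark recombination. Illumination will start directly after washout, since the protein lasts only about a day. We will apply three 30-second exposures at 405 nm and 0.5 mW/mm², separated by four hours. Red fluorescence fades within minutes, so it will be imaged immediately and used only to adjust exposure.

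**Endpoint.** Cytometry on day five or six will give the reporter-positive fraction in untreated (U), light-only (L), doxycycline-only (D) and doubly treated (B) cultures. A next-day reading could understate leak. We will calculate R = (B − U)/(D − U) and compare L with U to detect switching without induction. The condition with the highest R and enough labelled cells for tracing will go forward.

**Troubleshooting.** If labelling is absent, constitutive Cre will test the reporter. We will also blot nuclear and cytoplasmic fractions for Cre. Intact nuclear fusion near 137 kDa will indicate leak, and a smaller nuclear band after light will indicate release.

**Limits.** The design rests on little evidence, mainly from human cells, and the reason flanked constructs can fail is unresolved. We expect residual background and will rely on these controls to establish suitability in pig myoblasts.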